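Identical conditions favour whichever candidate happens to be most at home in them. Consider neurons that map space, whose collective activity forms a ring-shaped surface. Select the most active moments and recordings show it best. Select randomly and rhythm-free simulations win, probably because their busiest moments are mostly noise.

Or consider lung cells grown from stem cells. Culture them with the fibroblasts that tissue-derived cells need, and they lose markers of their identity. The matched comparison makes them seem poorer imitations than they are.

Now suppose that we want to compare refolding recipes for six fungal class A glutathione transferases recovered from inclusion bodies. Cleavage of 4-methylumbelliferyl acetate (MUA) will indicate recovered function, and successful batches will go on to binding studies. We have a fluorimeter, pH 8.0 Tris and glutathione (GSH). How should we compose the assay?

Any single mixture risks underrating the proteins it suits least. Adding GSH throughout would be our selection rule, or our fibroblasts, and a properly refolded isoform might be declared dead.

You have to know a particular fact here: these enzymes can split MUA slowly without GSH, which hastens some isoforms and leaves others undetectable. So test every batch at both zero and 5 mM GSH, using 2 µM protein and 200 µM MUA for an hour. Score each against a matching enzyme-free blank, and compare recipes within one isoform and condition. Afterwards, let inhibition of the GSH-free reaction report ligand binding.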